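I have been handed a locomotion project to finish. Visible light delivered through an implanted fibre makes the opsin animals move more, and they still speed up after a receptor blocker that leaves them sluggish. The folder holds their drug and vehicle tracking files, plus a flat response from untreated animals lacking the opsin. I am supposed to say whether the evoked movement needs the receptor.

A drug can change an animal's reaction to light alone, so those untreated controls cannot settle this. I need both groups under both blocker and vehicle, with matched illumination. I will calculate light-on minus baseline distance per minute, then subtract the control mean from the opsin mean within each treatment. I can claim survival only if that difference under the blocker has a confidence interval above zero. Until I have measured it, I will write that movement increased but a nonspecific light response cannot be excluded.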